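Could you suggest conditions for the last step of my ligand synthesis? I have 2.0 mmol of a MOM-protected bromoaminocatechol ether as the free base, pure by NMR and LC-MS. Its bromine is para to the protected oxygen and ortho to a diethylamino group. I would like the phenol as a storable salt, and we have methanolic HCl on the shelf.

Use HBr instead. Acid probably releases bromine reversibly from a ring this electron-rich, so HCl can leave both debrominated and chlorinated material. With bromide, the released halogen can only put bromine back.

Dissolve your substrate in 20 mL of dry methanol, cool to −60 °C, and slowly add 0.60 mL of acetyl bromide, which generates HBr exothermically. Stir for 30 minutes cold and about 12 hours at room temperature. Confirm conversion, then evaporate to the hydrobromide without aqueous workup. Precedent is thin, so try a small portion first and check for both impurities by LC-MS.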